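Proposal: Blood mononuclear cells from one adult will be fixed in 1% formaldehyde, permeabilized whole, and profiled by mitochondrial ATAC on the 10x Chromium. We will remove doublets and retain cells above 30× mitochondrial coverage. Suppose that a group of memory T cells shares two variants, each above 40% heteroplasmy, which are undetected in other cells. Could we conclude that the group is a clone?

Review: Stray mtDNA is the obvious objection, but it would scatter weak signals across cell types, whereas these would be strong and confined to one group.

The assay does amplify from crosslinked material, which can give poor yields when a preparation is moved to unfamiliar chemistry. Formaldehyde has that problem on DNBelab C4, possibly through obstructed PCR, and cold methanol is preferred there. Sparse coverage could then make a widespread variant appear restricted.

Here, however, nothing has been moved. Formaldehyde fixation is the established preparation for this assay on the Chromium, and at your coverage a variant at 40% would rarely be missed. Run the protocol as written, and report the two shared variants as strong evidence that these T cells descend from a common ancestor.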